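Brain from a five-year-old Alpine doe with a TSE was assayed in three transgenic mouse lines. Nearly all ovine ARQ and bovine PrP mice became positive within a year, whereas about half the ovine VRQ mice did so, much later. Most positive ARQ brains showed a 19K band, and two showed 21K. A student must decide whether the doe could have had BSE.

Question 1: Do the 21K brains exclude BSE?

No. Recipients influence band size, and even reference goat BSE sometimes gives 21K.

Question 2: Could another ARQ line's uniformly 19K BSE reference settle this?

No. Lines with identical PrP can differ, so each needs its own references.

Question 3: What should decide?

Compare efficiencies, multiplying each line's fraction positive by a score that falls as survival lengthens. Here VRQ ranks below both ARQ and bovine PrP mice, which is BSE-like. Evidence for this rule is limited, so check it against references and individual blots.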